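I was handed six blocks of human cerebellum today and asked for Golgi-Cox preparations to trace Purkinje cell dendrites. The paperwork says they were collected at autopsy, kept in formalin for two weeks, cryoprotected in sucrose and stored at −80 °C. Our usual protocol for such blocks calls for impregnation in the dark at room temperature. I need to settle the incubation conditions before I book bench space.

Frozen human brain makes me think of autolysis. Tissue frozen unfixed digests itself once thawed and warm, probably before the stain gets in, and I would impregnate that in ice water for about 30 days to save neurons and spines. But these blocks spent two weeks in formalin before freezing, so their enzymes are already inactivated. Chilling has no established benefit for fixed tissue, and it would slow the filling of the dendrites I want to trace. I will use our room-temperature protocol and check a spare section as usual.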